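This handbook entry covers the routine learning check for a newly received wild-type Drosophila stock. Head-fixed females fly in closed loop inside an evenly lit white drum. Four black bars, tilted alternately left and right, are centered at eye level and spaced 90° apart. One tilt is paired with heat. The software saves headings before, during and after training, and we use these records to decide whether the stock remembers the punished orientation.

1. Leave the bars where they are. Eye-level placement can abolish memory on a black background, where patterns should start 10–20° higher. This drum is white, so that advice does not apply, and evidence for any better height on white is weak.
2. Mount and level the head as usual, so that all flies get the same view.
3. Record a period without heat, because a spontaneous liking for one tilt could otherwise be mistaken for learning.
4. Punish the left tilt in half the flies and the right tilt in the rest. This balances any shared bias across the group.
5. Switch off the heat and record the test. Calculate (safe time − punished time)/total time for each fly from this period alone, since avoidance during training can be simple escape.
6. Test the scores against zero, treating each fly as one observation because its successive headings are not independent. If they are reliably positive, log the stock as showing orientation memory and release it for routine work.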